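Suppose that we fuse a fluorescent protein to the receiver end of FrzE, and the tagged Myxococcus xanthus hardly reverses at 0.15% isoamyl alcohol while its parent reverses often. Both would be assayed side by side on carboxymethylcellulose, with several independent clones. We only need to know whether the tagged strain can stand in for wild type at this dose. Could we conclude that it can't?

A low switching rate under heavy stimulation is ambiguous when an inhibitory domain may be damaged. The tag might cripple the kinase. It might instead disable the receiver's braking action, which also nearly abolishes reversals at this dose, probably through surplus signal.

That ambiguity would matter if you were inferring whether FrzE activity had gone up or down. You are asking only whether the strain behaves like its parent, and under either explanation it doesn't. So yes, your comparison would be enough. Reject that construct, try another linker or tag position, and assess the replacement in the same way.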